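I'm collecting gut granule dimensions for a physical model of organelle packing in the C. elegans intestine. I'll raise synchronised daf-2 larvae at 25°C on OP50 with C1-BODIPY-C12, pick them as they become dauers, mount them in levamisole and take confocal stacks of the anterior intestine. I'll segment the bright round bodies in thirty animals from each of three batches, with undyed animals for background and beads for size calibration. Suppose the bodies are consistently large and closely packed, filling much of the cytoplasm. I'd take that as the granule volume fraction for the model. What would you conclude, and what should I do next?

Large, closely packed bright bodies would more likely be lipid droplets than gut granules. C1-BODIPY-C12 is a fatty acid analogue, and although it can reach the lysosome-related gut granules, it is also built into stored fat. At 25°C, daf-2 larvae lay down abundant fat on their way to dauer, so I would expect a cytoplasm crowded with labelled spheres whatever the granules were doing. Even if the granules really were large and densely packed, this channel could not show it, because nothing in your segmentation tells the two compartments apart.

Your controls leave that question open. Undyed animals show that the signal comes from the dye, beads calibrate size, and agreement among three batches would be just as good for the wrong organelle. I am fairly confident that droplets would inflate your volume fraction, though I cannot say by how much.

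Other problems look smaller. Dauers stop feeding, but yours take up the dye beforehand. Radial shrinkage alters packing, but picking at dauer entry keeps the stage reasonably consistent. Axial blur can merge neighbours, and your beads will indicate how serious that is. Gut granules also offer an independent signal, since they autofluoresce blue under ultraviolet or violet excitation and lipid droplets generally do not.

For now, I would call the result the volume fraction of BODIPY-labelled bodies and keep it out of the model. Before collecting all three batches, image about ten dyed and ten undyed dauers with a sequential 405 nm autofluorescence channel, checking that granules are clearly outlined and how many large BODIPY bodies coincide with them. Then take granule dimensions from the autofluorescent bodies, or from a red-tagged GLO-1 marker if their outlines are too faint. Bodies showing only BODIPY should enter the model as a separate population of probable lipid droplets, since they still take up space.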